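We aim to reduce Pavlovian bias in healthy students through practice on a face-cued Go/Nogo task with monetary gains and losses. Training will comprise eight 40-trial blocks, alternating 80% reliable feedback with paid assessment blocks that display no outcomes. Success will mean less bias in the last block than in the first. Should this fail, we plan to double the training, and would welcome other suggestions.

The starting and finishing measurements differ in what participants are told, as well as in practice. Concealing the consequences of a choice can itself alter choosing, perhaps by eroding perceived control, perhaps by making inaction feel safer.

Your first block has feedback and your last has none. Limited evidence suggests that this difference can add about 40% to the bias, chiefly through fewer presses to loss cues, even while overall accuracy climbs. It could bury a training benefit or make training look harmful.

Before doubling anything, reanalyse with the expectation of higher bias in assessment blocks. Fit accuracy ~ action × valence × block type × centred block number, and read the time trend within each block type, allowing that practice may slightly increase bias. Then inspect all four conditions. Better nogo-to-avoid performance raises the score just as worse go-to-avoid performance does, and cautious responding could produce both.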